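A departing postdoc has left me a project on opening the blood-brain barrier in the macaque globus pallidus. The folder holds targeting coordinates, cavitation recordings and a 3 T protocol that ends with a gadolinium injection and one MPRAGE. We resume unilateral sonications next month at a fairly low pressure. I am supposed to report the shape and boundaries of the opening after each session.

The customary route is to trace that final MPRAGE, but mildly enhancing gray matter can blend with its neighbors, and I could call a real opening a failure. Substituting FLASH would reduce the anatomical contrast while leaving the nearby perforating vessels bright enough to creep into my boundary.

I will move MPRAGE ahead of the injection and finish with T1-SPACE instead. This T1-weighted 3D turbo spin echo uses variable flip angles and drains signal from moving blood, which helps me tell tissue gadolinium from vascular gadolinium. My settings will be TR 700 ms, TE roughly 6.4 ms and 0.5 mm cubic voxels, after 0.1 mmol/kg at fixed timing. Once the images are registered, I will trace each focus in three planes, because slow venous blood may escape suppression.

The evidence is thin and reports disagree, so early sessions will include post-contrast gradient echo too, in alternating order. For each sequence I will calculate (target mean − mirrored mean) / noise standard deviation, and inspect the vessels, before making the change permanent.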